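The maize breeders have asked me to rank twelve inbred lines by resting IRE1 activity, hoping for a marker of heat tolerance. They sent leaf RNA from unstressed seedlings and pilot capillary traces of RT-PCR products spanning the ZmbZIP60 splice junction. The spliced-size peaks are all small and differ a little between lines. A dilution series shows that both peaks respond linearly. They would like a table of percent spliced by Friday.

Before ranking anything, I need to know what zero looks like. In Arabidopsis, wholly unspliced bZIP60 template can give a small spliced-size PCR peak, probably owing to the double hairpin. I cannot assume its size in maize, but with signals this faint I could end up ranking an artifact.

So I will extract genomic DNA and amplify replicates next to the cDNAs, at comparable unspliced input, with the same primers, enzyme, program and capillary run.

For each line I will take f = S / (S + U), using the spliced and unspliced molar signals and giving half of any slower heteroduplex peak to each. Genomic DNA gives me the corresponding fraction b. The table entry is then 100 × (f − b) / (1 − b). Percentages are acceptable only because both peaks are linear. Had the unspliced one saturated, I would need background-corrected copies from a spliced RNA standard curve.

DTT-treated leaf will be my positive control. Lines whose f does not exceed mean b by three standard deviations will stay unranked, marked as having no splicing detected above background.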